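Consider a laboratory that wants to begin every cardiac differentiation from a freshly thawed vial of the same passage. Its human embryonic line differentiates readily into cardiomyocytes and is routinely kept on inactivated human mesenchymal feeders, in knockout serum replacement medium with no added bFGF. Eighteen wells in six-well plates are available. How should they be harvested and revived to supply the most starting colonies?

The line's cardiac potential, ordinarily the chief doubt, is already established.

Notice that the goal is a total, whereas the familiar harvesting rule concerns survival per cell, and was learned in other cultures. A low success rate over very many attempts can beat a high rate over a few, if conditions allow. Here the attempts are dispersed cells or whole clumps. Choosing clumps by reflex would leave each run with fewer starting colonies.

Arithmetic alone cannot pick the winner, and is only a plausible explanation. It is a particular finding, on limited evidence, that with these feeders Accutase single cells outyield collagenase clumps after freezing, without ROCK inhibitor.

The laboratory should therefore disperse each well in 1 ml of Accutase at 37°C, trying nine minutes first, then dilute, strain, spin and freeze one well per vial. Recovery should be on fresh mesenchymal feeders without bFGF, which would suppress colony formation. Before using all eighteen wells, it should compare a matched pair against clumps, counting colonies near day 12 and checking markers and karyotype.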